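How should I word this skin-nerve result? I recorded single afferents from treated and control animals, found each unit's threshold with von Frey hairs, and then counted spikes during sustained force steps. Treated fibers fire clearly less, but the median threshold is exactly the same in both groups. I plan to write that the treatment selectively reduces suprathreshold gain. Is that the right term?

**Best answer:** That term claims more than you have measured. Adjacent hairs often differ 1.5- to 2.5-fold, and every threshold gets rounded up to the next hair. With hairs of 4 and 6.8 mN, a fiber could go from 4.2 to 6.5 mN and score 6.8 both times. Matching medians can therefore hide a substantial shift, which could itself cost spikes.

To find out, put a feedback-controlled probe on the receptive field's most sensitive spot and raise the force continuously, initially from 0 to 100 mN over 10 seconds. Tune this in pilots, then use one rate and tip throughout. Threshold is the measured force at the first evoked spike. For each fiber class, report the treated-to-control ratio with a confidence interval, and say "selective" only if that interval excludes a meaningful shift.

The evidence that ramps are more sensitive is indirect, though you can test it by using both methods on the same fibers. Until you have new recordings, write: "Evoked firing fell. Filaments detected no threshold change, leaving an effect on threshold unresolved."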